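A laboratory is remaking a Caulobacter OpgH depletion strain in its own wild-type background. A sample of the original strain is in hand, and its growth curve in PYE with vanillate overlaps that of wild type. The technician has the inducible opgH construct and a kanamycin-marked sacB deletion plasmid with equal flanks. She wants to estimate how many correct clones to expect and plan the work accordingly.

Follow a cell through the procedure. It must survive transformation, integrant selection and counterselection, and then keep growing. Call the successive conditional probabilities a, b, c and g. From N potential deletion lineages, the expected yield is N × a × b × c × g.

The growth curve comes from cells that have already passed the first three hurdles. It suggests that g is near one, but leaves a, b and c unmeasured. For OpgH depletion in PYE, their product can approach zero, possibly because low osmolarity stresses the envelope. Raising N then achieves little.

The useful variable is therefore the medium, and M2G minimal medium permits construction. Since any factor could be the small one, she should use M2G plus 0.5 mM vanillate in every culture and plate through final patching, giving plates three to five days at 30°C.

Recovery frequencies are not established, so she must estimate her own by flanking PCR on about 24 sucrose-resistant, kanamycin-sensitive isolates. Zero hits would imply a frequency under 1 − 0.05^(1/24), or about 12%, and call for reviewing medium and complementation before further screening.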